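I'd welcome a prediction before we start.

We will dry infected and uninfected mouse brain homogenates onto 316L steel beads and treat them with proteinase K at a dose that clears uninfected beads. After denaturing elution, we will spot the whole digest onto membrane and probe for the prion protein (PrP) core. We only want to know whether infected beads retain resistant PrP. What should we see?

Digesting on a surface makes this an unusual sample, and criteria built for ordinary samples can reject unusual positives. A mass spectrometry intensity filter does this when it discards real but faint ions. With steel-bound PrP, the vulnerable criterion is the 6–8 kDa downshift, because resistant protein can survive without moving down a gel.

That mistake requires a decision based on size, however, and spotting separates nothing. Your PrP may well remain untrimmed, but trimmed and untrimmed molecules both carry the core and land in the same dot.

Expect signal from infected beads, probably weaker than without digestion, and background from uninfected ones. Run the dot blot as planned, and read signal above that background as resistant PrP.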